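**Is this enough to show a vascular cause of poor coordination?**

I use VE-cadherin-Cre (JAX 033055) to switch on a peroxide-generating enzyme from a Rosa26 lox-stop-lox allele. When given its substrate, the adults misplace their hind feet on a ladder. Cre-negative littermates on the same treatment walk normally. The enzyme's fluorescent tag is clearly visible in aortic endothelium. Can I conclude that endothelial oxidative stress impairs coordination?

**Best answer**

You cannot yet, because the enzyme is probably also inside the neurons that report limb position. Despite its endothelial reputation, 033055 recombines in nearly every lumbar dorsal root and nodose ganglion neuron while sparing sympathetic stellate neurons. Brief embryonic promoter activity is the suspected reason. Your Cre-negative controls lack the enzyme in both vessels and neurons, so they cannot separate the two.

The evidence for this pattern is narrow, so examine your own cross. Cut lumbar ganglia from several untreated adults, stain for NeuN and CD31, and score the percentage of neurons with the tag. Look for large, round fluorescent cell bodies. Neighboring vessels confirm that detection works, and tag-negative littermates control for autofluorescence.

The decisive step is to cross the same allele to Tie2-Cre (JAX 008863). Confirm that its dorsal root ganglion neurons are negative and that the enzyme is active in endothelium with both drivers, then repeat the treatment and ladder test. If only Cdh5-Cre mice stumble, neurons are implicated, though vessels may contribute. If both stumble, your interpretation gains support, with shared blood lineages still to consider.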